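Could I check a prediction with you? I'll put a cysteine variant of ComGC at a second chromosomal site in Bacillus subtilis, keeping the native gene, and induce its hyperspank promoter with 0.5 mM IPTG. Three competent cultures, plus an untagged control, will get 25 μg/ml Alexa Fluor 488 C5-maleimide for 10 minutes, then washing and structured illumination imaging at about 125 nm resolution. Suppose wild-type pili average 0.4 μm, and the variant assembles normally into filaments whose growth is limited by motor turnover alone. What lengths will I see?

My first thought is that inducing a second comGC copy could supply extra subunits and lengthen the pili. For that to matter, subunit availability would have to limit growth. You have specified that motor turnover alone does so and that the variant assembles normally. Extra ComGC should therefore enlarge the membrane pool without appreciably changing filament length, and keeping the native gene simply gives mixed filaments that the maleimide can label.

I also wonder whether the imaging could distort the answer. A 0.4 μm pilus spans about three resolution widths, so it is measurable. Very short stubs may disappear against the labelled cell surface, raising the observed mean, while tilted filaments look shorter in projection. I would roughly expect errors of tens of nanometres, up to about 0.1 μm, which would not change the overall picture. Your untagged control will help distinguish filaments from background labelling.

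I expect you to see short fluorescent pili averaging about 0.4 μm, with individual lengths mostly a few tenths of a micrometre and some longer ones. The three cultures should be similar, with no systematic lengthening from 0.5 mM IPTG, and the untagged control should show essentially no labelled filaments.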